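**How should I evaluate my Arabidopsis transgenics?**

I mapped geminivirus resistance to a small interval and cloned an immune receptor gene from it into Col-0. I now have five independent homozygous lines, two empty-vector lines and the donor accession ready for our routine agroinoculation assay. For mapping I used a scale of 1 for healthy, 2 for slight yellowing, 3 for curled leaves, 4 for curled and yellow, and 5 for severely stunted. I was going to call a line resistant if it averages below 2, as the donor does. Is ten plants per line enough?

**Best answer**

Ten can reveal a large effect, but change the scoring first. On your scale, any curled plant gets at least 3. A single gene can cut viral DNA tenfold or more and nearly abolish yellowing while barely affecting curling, so a working gene could fail your cutoff however many plants you grow.

1. Revisit your mapping data. If progeny homozygous for the resistant allele were sicker than the donor, expect partial protection. Intermediate heterozygotes suggest that dosage matters.

2. **Record yellowing, curling and stunting in separate columns.** For leaf symptoms, use 1 for absent, 2 for faint, 3 for clear on at least two leaves, 4 for widespread and 5 for severe throughout. Grade stunting by size. Work blind, against mocks of the same line, and take neither a sum nor a maximum.

3. Score at about 10, 14 and 28 days, depending on how fast controls sicken. Early differences can disappear, and green lines can yellow later.

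4. Compare each line with the empty-vector controls using a Mann–Whitney test per symptom, corrected for multiple comparisons. Drop the requirement to resemble the donor.

5. Run qPCR on young tissue. Fold reduction is control load divided by line load. See which symptoms track it. Evidence for the yellowing and curling split is limited to one gene, host and virus, so yours may behave differently.

6. Call it resistance if independent lines reproducibly have less virus and at least one milder symptom. Describe what persists as incomplete protection. Milder disease at unchanged load suggests tolerance. Name your informative symptom before the repeat.

Because a receptor might simply obstruct Agrobacterium delivery, confirm a positive with a bacteria-free method such as bombardment. Before believing a negative, check the splice isoform and protein accumulation, since plentiful transcript does not guarantee active protein.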